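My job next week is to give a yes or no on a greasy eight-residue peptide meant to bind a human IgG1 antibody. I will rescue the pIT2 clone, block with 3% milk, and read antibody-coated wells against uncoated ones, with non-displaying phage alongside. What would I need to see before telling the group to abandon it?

Color in the milk wells won't be enough. My peptide will sit on the 27-residue His/myc linker, where even a selective hydrophobic peptide can stick to blocked wells. Clean control phage can't excuse that linker, since they don't display it.

Three alanines in its place cut background and keep IgG binding. That's known for one peptide only, and either length or tags could be the culprit, but the swap removes both. So if only my clone sticks, I'll make the swap by inverse PCR and repeat the plate with anti-phage antibody before answering.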